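In liquid that is never renewed, what a system produces can drown out the effect under study. Breast cancer cells kept in the same medium for days may grow little faster with estradiol than without it, probably because secreted factors accumulate. More hormone doesn't restore the contrast, but changing the medium daily improves it.

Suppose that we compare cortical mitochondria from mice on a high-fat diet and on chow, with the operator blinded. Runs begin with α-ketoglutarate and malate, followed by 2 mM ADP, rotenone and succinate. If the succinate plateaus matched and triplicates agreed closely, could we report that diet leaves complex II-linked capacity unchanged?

Our chamber is the unchanged medium, and the accumulating factor is probably oxaloacetate, a complex II inhibitor whose formation α-ketoglutarate encourages. Rates run at least 40% low, and a difference of around 20% can vanish. Matching plateaus would therefore leave the question open.

Rotenone does not cancel the earlier substrates. Since we cannot change the liquid mid-run, we need glutamate to draw off oxaloacetate.

1. Label existing rates as measured with α-ketoglutarate, malate and rotenone, noting possible masking.
2. Repeat with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate.
3. Add 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate.
4. Judge the diets on these plateaus, which may or may not differ.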